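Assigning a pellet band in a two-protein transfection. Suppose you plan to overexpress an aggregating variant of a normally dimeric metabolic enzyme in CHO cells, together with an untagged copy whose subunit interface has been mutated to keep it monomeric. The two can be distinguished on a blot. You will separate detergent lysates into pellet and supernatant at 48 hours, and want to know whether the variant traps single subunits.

The difficulty is that an engineered monomer can pellet with nothing to trap it. Overexpressed, untagged SOD1 F50E/G51E is about as insoluble by 48 hours as the disease mutant A4V, while wild type barely pellets. Fluorescent fusions of that human monomer nevertheless look soluble. Your enzyme may or may not share this behavior, so work through these steps.

1. Express the exact monomer construct alone, alongside wild type and a known aggregating variant. Use the cells, DNA dose, harvest time and detergent of the real experiment. Divide pellet signal by supernatant signal and compare the ratios over three repeats. Do not accept a diffuse image in place of this.

2. If the monomer is close to wild type, add the variant, balancing total DNA with empty vector. A rise in the monomer's ratio then indicates induced insolubility.

3. If the monomer is well above wild type, reduce expression and repeat step 1, as it could remain insoluble at the lower dose.

4. If you keep a monomer with a high baseline, measure it with and without the variant at both 24 and 48 hours. Do not subtract a fixed background. When human SOD1 monomer and G85R are co-expressed, less of each is insoluble at 24 hours, yet both pellet at 48, so the contributions do not simply add.

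5. Seek association by another route. You can express fluorescent fusions, apply 0.1% saponin for 30 minutes before fixation, and look for monomer retained in the variant's inclusions. Expect only partial agreement with the pellets, and do not assume the images are the more accurate measure.

6. For that imaging, express each fusion alone and exchange the tags. Mouse SOD1 G86R inclusions capture RFP-tagged human monomer but hold the YFP version weakly. A result that changes with the tag is inconclusive.

Begin with step 1, and if your monomer pellets well above wild type, withhold the claim of trapping until independent evidence supports it.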